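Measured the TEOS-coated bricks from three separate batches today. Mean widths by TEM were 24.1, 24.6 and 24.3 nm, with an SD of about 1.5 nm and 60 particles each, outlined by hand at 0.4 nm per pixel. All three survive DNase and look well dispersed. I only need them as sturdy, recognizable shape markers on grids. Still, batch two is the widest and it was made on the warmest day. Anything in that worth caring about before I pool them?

No, go ahead and pool them. The whole spread is 0.5 nm, about one pixel and a third of the particle-to-particle SD. Each mean has a standard error of roughly 0.2 nm, and small changes in focus or hand outlining can easily supply the rest. One warm day can't establish a temperature effect, and even a real difference that size wouldn't matter for shape markers.

Keep a small labeled aliquot of each batch, and check one grid of the pool to confirm that it stays dispersed.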